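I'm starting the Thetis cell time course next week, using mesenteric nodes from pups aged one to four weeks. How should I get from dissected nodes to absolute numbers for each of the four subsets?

I'd digest each sample whole and run it with counting beads, since Thetis cells are too rare to spare much material. Take the entire mesenteric chain, trim the fat under a dissecting scope, and record the pups per tube. Start with pools of three to five at one week and one or two thereafter, aiming for four replicates per age across several litters.

Digest in about 1 mg/ml collagenase D with 0.1 mg/ml DNase I for 30 to 45 minutes at 37°C, since mashing alone recovers antigen-presenting cells poorly. Pipette to disperse, add cold buffer with EDTA, filter, and count a small aliquot. Then apply viability dye, Fc block and antibodies.

Gate live CD45+ singlets and exclude T cells, B cells, NK cells, monocytes, macrophages and eosinophils. Remove CXCR6+ IL-7R-high ILC3s, including LTi cells. Count all MHCII-high NCAM1+ cells as TC I, since they express so little RORγt that requiring it can miss nearly half at two weeks. Report the total and both RORγt fractions. This gate is less certain at other ages, so check that its RORγt-negative cells express AIRE.

For the other subsets, take NCAM1-negative RORγt+ MHCII+ cells and keep those expressing EpCAM, to exclude progenitors. TC IV is CD11b+, while the remainder separate into TC II (CCR6+) and TC III (CCR6-negative). Check your TC II to IV gates against published plots, and keep CD11c and CD11b out of the dump. Without a reporter, stain RORγt using a Foxp3 fixation kit.

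Just before acquisition, add about 10,000 well-vortexed beads and run nearly the whole tube. Cells per pup equals subset events divided by bead events, multiplied by beads added, then divided by both the fraction of sample stained and the number of pups. Beads added here won't correct for washing losses, so keep handling identical. As a cross-check or fallback, multiply each subset's fraction of live cells by your initial viable count.

Aim for at least 100 events in the rarest subset, which gives about 10% counting error, and pool more pups if needed. Report frequencies too, because the nodes grow enormously over this period. If you can, pilot the panel this week on two-week-old pups, when Thetis cells are near their peak frequency, including FMOs for NCAM1, EpCAM, CCR6 and CD11b.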